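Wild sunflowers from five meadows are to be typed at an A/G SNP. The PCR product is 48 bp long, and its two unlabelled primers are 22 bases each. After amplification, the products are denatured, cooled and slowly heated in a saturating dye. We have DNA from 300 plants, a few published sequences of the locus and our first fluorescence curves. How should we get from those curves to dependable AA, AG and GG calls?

Check first that all heterozygotes give one curve shape, and sequence the primer sites if they do not. The reason follows from how the product forms.

Primers cover 44 of the 48 positions, so any additional variant probably lies under one. Suppose the G chromosome carries it. Even at the 5' end, it can weaken annealing and delay copying. Subsequent copies contain the primer's own sequence, so both alleles then multiply equally and G stays behind.

With ideal doubling and a lag of d cycles, A's share is p = 2^d/(2^d + 1). Strands reanneal randomly, making the early-melting heteroduplex fraction 2p(1-p). No lag gives 50%. A two-cycle lag gives p = 0.8 and 32%. The shoulder shrinks and AG slides toward AA, so assigning curves to the nearest cluster can miscall it.

Direct support for the 5' effect is scant, and some mismatches will be harmless. Test your own assay in this order.

1. Align the available sunflower sequences, avoid variants anywhere under either primer, and keep backup markers.
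2. Run about 24 plants drawn from all five meadows, viewing normalised and derivative plots.
3. Look for one AG shape and up to two homozygote curves, usually separated by 0.6 to 2 °C. Mark any extra heterozygote shape.
4. Run marked plants again to rule out loading errors. Leave them uncalled if they still differ.
5. Sequence roughly 500 bp centred on the SNP from an odd AG, a standard AG and a homozygote. Use outer primers, because the short product merely repeats your primer sequences.
6. Discard the assay if either binding site varies. If this SNP is essential, type it by sequencing, or relocate the primer and revalidate.
7. Verify any assay you keep with replicates and sequences from every cluster, including AA and GG, since at p = 1 a heterozygote looks perfectly homozygous. Do this again for each new population.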